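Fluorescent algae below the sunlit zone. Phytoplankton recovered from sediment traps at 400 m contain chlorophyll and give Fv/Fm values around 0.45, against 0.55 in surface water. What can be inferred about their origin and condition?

They most likely came from the sunlit layer and sank quickly, and at least some retain photosystem II capable of charge separation. An Fv/Fm of 0.45 does not by itself establish that they can still photosynthesise, nor imply growth at 400 m, where there is too little light.

The plausible origins, likeliest first, are:

1. They sank in aggregates or faecal pellets. Single cells typically sink about a metre a day or less, whereas aggregates at 50 to 200 m a day would arrive in two to eight days. Intact vegetative cells matching the surface community would support this.
2. They are resting stages or dark-tolerant cells. Some diatoms retain high Fv/Fm through weeks of cold and darkness, so the value cannot date their descent. Look for spores and cysts.
3. They were carried down by deep mixing or subduction, or sideways from a shelf. Temperature, salinity and oxygen profiles help identify the first two, while benthic diatoms and mineral grains suggest resuspension.

As for condition, the drop from 0.55 is modest and could reflect mild stress, different species or background fluorescence from degraded pigments. It could also hide a much larger loss of activity, since Fv/Fm can persist in darkness while the capacity for sustained electron transport fades. It does not mean that 82% survived. The ratio is weighted by fluorescence, so an active minority can dominate if the dead cells have lost their pigment. Nor is today's surface water necessarily their source.

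To go further, measure fresh material from a short, unpoisoned deployment, keeping it cold and dark and using filtered trap water as the blank. Give surface samples the same handling, including about 30 minutes in very dim light or darkness, since daytime quenching lowers their values. Run rapid light curves on both, and unless electron transport is measurable, report only that variable fluorescence persists. Compare species by microscopy and measure chlorophyll against phaeopigments, with a high ratio indicating fresh material. Holding surface cells in darkness at trap temperature will show how slowly Fv/Fm declines, and so whether it constrains transit time at all. Finally, incubate serial dilutions in lit nutrient medium, because cells without transport may be dormant and regrowth is the firmest evidence of viability.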